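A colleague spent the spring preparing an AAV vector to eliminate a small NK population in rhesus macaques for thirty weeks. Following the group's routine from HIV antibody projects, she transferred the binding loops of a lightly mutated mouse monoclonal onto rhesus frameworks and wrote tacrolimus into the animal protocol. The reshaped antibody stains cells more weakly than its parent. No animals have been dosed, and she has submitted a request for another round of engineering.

Restore the original mouse variable domains and pilot them without tacrolimus. Her routine was developed for HIV antibodies, whose extensive somatic mutation is associated with anti-drug antibodies (ADA). Mouse origin alone does not predict the same failure, and a simple chimera can deplete for many months. Meanwhile, grafting appears to have weakened binding, and tacrolimus would confound the immune measurements.

She should use tagged rhesus IgG1-LS in a cassette with a CMV enhancer/chicken beta-actin promoter, furin-P2A and three miR-142 target sites. After checking expression and binding to each animal's allotypes, she should give seronegative animals AAV9 at 3 × 10^12 genome copies/kg across six muscle sites. Staining for the tag will reveal any cells that are merely coated.

A modest ADA bump near peak expression is no reason to stop. Further engineering becomes worthwhile if growing ADA coincides with vanishing antibody and recovering targets. The precedent is narrow and may have been helped by SIV infection, so her pilot should establish durability in uninfected animals.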